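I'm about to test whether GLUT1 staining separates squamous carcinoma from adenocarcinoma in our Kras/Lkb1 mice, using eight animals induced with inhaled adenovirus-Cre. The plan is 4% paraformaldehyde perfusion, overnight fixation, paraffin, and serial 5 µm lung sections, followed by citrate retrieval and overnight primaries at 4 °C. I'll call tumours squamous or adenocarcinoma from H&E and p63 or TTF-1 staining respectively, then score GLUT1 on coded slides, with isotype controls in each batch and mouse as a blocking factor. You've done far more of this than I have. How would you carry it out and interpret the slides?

GLUT1 is a membrane transporter, so real staining should outline cells, while p63 and TTF-1 are nuclear. Could p63 in an adenocarcinoma mislead you? It would have to mimic the strong, diffuse staining of squamous nests and outweigh both glandular morphology and TTF-1. Scattered positive nuclei won't do that, so your classification should hold. This model also makes adenosquamous tumours, whose components I'd score separately.

I'd go ahead as planned. Outline and classify lesions before seeing GLUT1, keep retrieval and development times constant, and include both tumour types in each batch. Residual red cells aren't a dependable positive control in adult mice, so use brain capillaries. Give each lesion a membrane H-score in viable tissue, away from necrotic edges where hypoxia raises GLUT1. Then compare types within animals, with mice as your replicates.

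I'd expect strong membrane staining in squamous tumours and weak or patchy staining in adenocarcinomas. If that repeats across mice, with clean isotype controls and little overlap in scores, GLUT1 separates the two in your model.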